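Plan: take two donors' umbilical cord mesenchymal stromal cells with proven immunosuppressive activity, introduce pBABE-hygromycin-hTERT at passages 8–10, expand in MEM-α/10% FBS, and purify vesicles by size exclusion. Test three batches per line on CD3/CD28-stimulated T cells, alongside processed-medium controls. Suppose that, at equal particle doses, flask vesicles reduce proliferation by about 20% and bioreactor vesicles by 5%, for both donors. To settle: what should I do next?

Keep both lines, use flasks as the working source, and find out why the bioreactor gives less activity per particle before scaling up. Start with a side-by-side dose response of the existing batches, then adjust the bioreactor conditions against the flask reference.

The same gap in two donors, with three batches per line, points to the production process. Could hTERT have cost the cells their suppressive ability, so that the next step should be a return to primary cells? That would be a serious possibility if both preparations were inactive. But the same immortalized lines supply both formats, and their flask vesicles still suppress proliferation, taking the 20% as measured against processed medium. Any loss at immortalization is shared by both arms, and rederiving the lines would not address what differs between them.

For the titration, run three or four doses spanning roughly tenfold, using the same T cell donors and the matched processed-medium controls. A 20% reduction is modest, and 5% may be within assay noise, so one dose cannot say how large the potency gap is. If bioreactor material reaches 20% at a few times the dose, it is active but weaker or more dilute. If it stays flat, extra yield will not compensate.

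On those same batches, measure CD9, CD63 and CD81 signal and total protein per particle. Less marker per particle would suggest that debris or medium particles are inflating the count, which calls for cleaner harvests and purification. Similar purity would suggest that the cells are releasing different vesicles, in which case vary cell density, feeding and harvest interval while following glucose, lactate and viability.

Move production to the bioreactor once it delivers more suppressive activity per run at a usable dose.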